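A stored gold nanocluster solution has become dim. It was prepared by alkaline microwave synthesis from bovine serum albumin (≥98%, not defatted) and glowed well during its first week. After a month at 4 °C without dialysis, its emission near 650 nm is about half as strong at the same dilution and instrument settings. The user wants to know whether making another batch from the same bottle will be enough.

The albumin deserves suspicion when clusters are weak from the outset or fade unusually fast. Lower protein purity costs the most yield, and defatting costs a little by removing fatty acids that favor emission. Defatted material gains about a quarter from six equivalents of palmitic acid.

This bottle, however, is highly pure and still has its fatty acids, so neither cause applies. Losing half the signal in a month is normal aging. Make another batch from the same bottle, with no supplement, since adding palmitic acid to ordinary albumin has no established benefit.

Combine 1 mL each of 40 mg/mL albumin and 10 mM chloroauric acid, and mix for 90 seconds. Follow with 0.2 mL of 1 M NaOH and 90 seconds of stirring. Give the mixture 10 seconds in the microwave at 150 W, leave it for 20 minutes, and refrigerate it.

Expect the strongest signal after about four days. Judge the replacement against the earlier batch's readings at the same age, and schedule future preparations close to when they are needed.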